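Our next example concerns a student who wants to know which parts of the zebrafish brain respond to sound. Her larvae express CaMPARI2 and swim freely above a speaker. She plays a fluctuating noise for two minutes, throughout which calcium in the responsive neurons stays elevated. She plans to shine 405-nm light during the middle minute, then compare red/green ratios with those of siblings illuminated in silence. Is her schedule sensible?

Recall when timing becomes delicate. After a brief burst, such as a startle, a short pulse tends to label best starting 500-750 ms after the stimulus, apparently because convertibility lags behind firing. Laboratories disagree somewhat on that, so you would compare several delays yourself.

Here, however, calcium has already been high for thirty seconds when the lamp comes on, and it stays high. A lag of under a second changes nothing. She should illuminate during the noise as planned and compare each region's ratio with that of the silent controls.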